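In healthy adult mouse colon lamina propria, the usual CD64−CD11c+CD24+CD103−CD11b+ dendritic cell (DC) gate holds three populations. Alongside conventional DCs are two CD14+ subsets: CD26+ DCs, and CD26− atypical macrophages that lack CD64, F4/80, CD88 and CX3CR1. Excluding CD64+ cells therefore leaves macrophages in your DC count or sort, while excluding CD14+ cells discards DCs. As a rough estimate, the two subsets together make up 30% of the gate.

**Why the subsets need separating**

The CD26+ subset depends on FLT3L, is depleted by Zbtb46-directed ablation and induces Th17 cells in culture. The CD26− subset is largely spared by FLT3L loss or that ablation. It is vacuolated and more phagocytic, and does not induce Th17 cells in culture. The precursors of both subsets are not established, but the gate is mixed whatever their origin. Both persist in hCD207-DTA mice, which lose most of this gate's conventional DCs, so the two DC populations are not interchangeable.

**What to do**

1. Stain CD14 and CD26 together, with a CD26 isotype control. Keep CD14 out of the dump channel.
2. From live MHCII+ cells, exclude those expressing Ly6C, CD64 or CD88. In small intestine, CD88 stains macrophages about 100-fold brighter than CD64, depending on reagents. It still misses the colon's atypical macrophages.
3. Gate CD11c+CD24+ cells, then CD103−CD11b+ cells, and plot CD14 against CD26.
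4. Separate CD14−CD26+ conventional DCs, CD14+CD26+ DCs and CD14+CD26− atypical macrophages. The two CD26+ populations are this gate's DCs; count CD103+ DCs separately.

Measure these fractions in each mouse instead of applying a fixed correction. Compare matching regions: both subsets are abundant distally, and the atypical macrophages proximally too.

To confirm the CD14+ split, check that the CD26− cells are vacuolated and take up more apoptotic cells, and that only the CD26+ cells induce Th17 cells in OT-II cultures with peptide and TGFβ. Dependence on IRF4 or CCR2 cannot tell these subsets apart, because both need both. Don't rely on Zbtb46 mRNA either.

**Where this applies**

Healthy mouse small-intestinal lamina propria lacks both subsets, and its CD14+ antigen-presenting cells are all CD64+, so it serves as a negative comparison. Whether the pattern holds in inflamed colon, in human colon or with digestion methods other than Liberase is not established.

Before trusting any colon DC gate, stain a few samples for CD14 and CD26, and inspect the CD64− gate before any CD14 exclusion. If CD14+ cells are negligible there while conventional macrophages stain well for CD14, keep your gate for that condition. Otherwise, count and sort the three populations separately.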